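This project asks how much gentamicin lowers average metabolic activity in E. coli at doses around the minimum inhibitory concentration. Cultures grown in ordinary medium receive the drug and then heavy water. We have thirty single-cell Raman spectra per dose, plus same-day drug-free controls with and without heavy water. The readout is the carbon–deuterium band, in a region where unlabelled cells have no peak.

Calculate CD/(CD + CH) from each cell's carbon–deuterium and carbon–hydrogen band areas, then average within each culture. Subtract the unlabelled baseline and express the result relative to the similarly corrected, labelled drug-free control, taking uncertainty from replicate cultures.

Averages mislead when cells shift oppositely along one signature, as nucleic-acid and protein bands can under gentamicin. That calls for nonlinear classification of individual cells and a vote. Here the band starts absent and can only grow, and average uptake is itself the target, so the ordinary mean answers the question.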